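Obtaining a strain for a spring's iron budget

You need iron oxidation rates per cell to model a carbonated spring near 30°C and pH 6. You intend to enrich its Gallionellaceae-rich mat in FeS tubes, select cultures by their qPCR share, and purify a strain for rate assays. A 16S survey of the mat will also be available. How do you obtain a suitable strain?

Likely obstacle: Your rates depend on a pure culture, and conventional semisolid enrichments leave Gallionellaceae below one bacterial copy in ten.

Remedy: Cast the FeS beside an exposed agarose shelf and cover both with site-matched liquid medium. High dilutions then yield a large majority. Incubate 10^-4 to 10^-6 inocula for 14 days near 30°C, and take the best through three or four dilution series to 10^-7.

Before modeling: The spring's principal lineage can escape isolation. Verify purity, compare your strain with the survey, and assign its rates to the lineage you actually recovered.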